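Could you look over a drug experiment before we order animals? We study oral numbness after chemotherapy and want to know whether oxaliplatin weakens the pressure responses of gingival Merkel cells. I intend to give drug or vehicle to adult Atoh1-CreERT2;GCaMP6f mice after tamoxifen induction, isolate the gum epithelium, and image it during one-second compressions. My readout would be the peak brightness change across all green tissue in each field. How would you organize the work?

I would change the labeling and readout before dosing anything. Your driver may label mainly non-Merkel epithelium in the mouth, and those cells have compression responses of their own. A drug effect on them could pass for Merkel cell damage, or their large signals could hide real damage.

Begin by crossing VGLUT3-Cre to GCaMP6f. In gingiva, accept only cells in clusters. Nearly all of these should be Merkel cells, whereas most scattered labeled cells are not. Some sensory neurons also carry this label.

Next, stain gingival whole mounts from both treatment groups for GFP and keratin 8. Among the GFP-positive cells you would analyze, calculate the share that are also keratin 8-positive. You want nearly all of them. Test your existing cross too, since the warning about it rests on little evidence and yours may pass.

Finally, replace the field average with one background-subtracted trace per cell body, expressed as (F − F0)/F0, where F0 is resting fluorescence. End with 75 mM KCl to distinguish mechanically silent cells from unhealthy ones, then compare treatments across mice.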